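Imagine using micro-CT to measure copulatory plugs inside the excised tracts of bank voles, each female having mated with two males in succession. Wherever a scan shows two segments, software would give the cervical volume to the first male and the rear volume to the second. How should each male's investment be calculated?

Equating segments with males miscredits material. When a mixed plug splits, the cervical segment contains first-male material, A, plus some second-male material, x. The rear contains the second male's remainder, B − x. Two volumes cannot determine three unknowns, and unbroken plugs can also be mixed.

Origin therefore needs separate evidence, and one reasonable source is isotope labelling of one male, with mass spectrometry on both ends of each piece. Omit mixed plugs from individual volumes, and index those males' plug sizes by seminal vesicle mass, once validated against single matings.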